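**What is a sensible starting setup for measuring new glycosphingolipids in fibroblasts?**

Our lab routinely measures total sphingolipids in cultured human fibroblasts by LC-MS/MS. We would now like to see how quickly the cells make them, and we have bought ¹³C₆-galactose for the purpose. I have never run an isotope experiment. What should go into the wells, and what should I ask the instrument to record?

Use ordinary growth medium based on 25 mM glucose DMEM, add 2.5 mM tracer, and skip any starvation step. General tracer advice says to remove competing unlabeled sugar, but here that reportedly weakens labeling considerably. Low-glucose DMEM does so too, so it is no safe halfway choice. Galactose is a poor fuel for fibroblasts, and they may simply make less lipid when glucose is scarce.

Support for this is qualitative, and the mechanism is unproven. If you need less glucose, first try 0, 5 and 25 mM for 24 hours at one tracer concentration. Look at both labeled fraction and labeled amount per milligram of protein.

On the instrument, allow 6.02 per heavy hexose for singly charged ions. Record up to one for hexosylceramide, two for LacCer and GM3, and three for Gb3. Cells turn some tracer into UDP-glucose, so expect upwards of 70% of labeled LacCer and GM3 at M+12 despite the excess glucose.

Sample several times between 7 and 38 hours, total each lipid's labeled forms, and make sure the totals climb.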